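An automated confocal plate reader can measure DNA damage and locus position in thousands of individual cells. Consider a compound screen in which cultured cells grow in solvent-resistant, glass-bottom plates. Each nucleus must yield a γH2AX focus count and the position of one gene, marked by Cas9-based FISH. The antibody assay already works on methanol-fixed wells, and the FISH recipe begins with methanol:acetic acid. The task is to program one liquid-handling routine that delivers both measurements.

Program all antibody steps to finish before any acetic acid is dispensed. Methanol:acetic acid extracts histones, so starting with the FISH fixative erases most γH2AX foci and makes mildly damaging compounds look inactive. Completed staining survives the same treatment without a crosslinker.

Fix in prechilled methanol for 5 minutes at −20°C, wash in PBS and block in 1% BSA. Apply primary antibody overnight at 4°C and fluorescent secondary for one hour at room temperature. Then refix in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, wash three times in PBS and perform FISH at 37°C. Omit formaldehyde, which probably hinders Cas9 access.

Expect similar counts, but contrast may drop to about a third, and measured colocalization can also fall. Train the spot detector on fully processed wells, and compare only wells processed alike.

The evidence is limited and results differ between laboratories. Before screening, run a pilot damage series with methanol alone, acid before staining and acid after staining. Confirm that the last reproduces the methanol-only response, including after FISH.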